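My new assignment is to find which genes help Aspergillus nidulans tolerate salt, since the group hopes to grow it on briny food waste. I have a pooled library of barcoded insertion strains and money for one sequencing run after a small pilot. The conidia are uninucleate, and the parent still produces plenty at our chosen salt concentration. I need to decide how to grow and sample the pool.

Harvesting shaken mycelium is tempting, but replicate fitness scores may correlate at only about 0.1, perhaps because lucky germlings dominate. Fresh spores from agar could give about 0.6. I will therefore save starting conidia, plate the rest with and without salt, and sequence each replicate's newly formed, well-mixed conidia. I will average barcode log2 changes in relative abundance by gene, requiring depletion against both the start and the unsalted plates to exclude general sporulation defects. Transfer between species is uncertain, so my pilot will check replicate agreement.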